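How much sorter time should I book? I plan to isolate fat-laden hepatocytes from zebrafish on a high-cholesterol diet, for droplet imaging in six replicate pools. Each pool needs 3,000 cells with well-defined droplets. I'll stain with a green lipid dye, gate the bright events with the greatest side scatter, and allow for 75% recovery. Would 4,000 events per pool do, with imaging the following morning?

Your arithmetic treats every event that meets the gate as a usable cell. Where a gate takes the extreme of a surrogate measurement, that can be badly wrong, because damaged objects may be concentrated there while staining well enough to pass as pure.

Your surrogate is scatter. In green autofluorescent hypertrophied stellate cells from mouse liver, the highest-scattering fraction is mostly opaque after sorting and lacks distinct droplets. Mechanical injury is a possibility, but the cause isn't established, and neither is the effect in fish hepatocytes. If they share it, all six pools will fall short despite correct event counts.

Book a pilot first. The stellate solution is to exclude the top of the scatter range and collect the medium band, resolved on a linear axis and preferably with the 561 nm laser. Sort both bands, inspect 100–200 cells from each, and impose a ceiling if opaque cells dominate the upper one. Then divide the cells needed by the intact fraction times recovery. Borrowing the stellate figure of about half gives 3,000/(0.5 × 0.75), or at least 8,000 events per pool, until you have your own value. Schedule imaging for the same day, since opaque stellate cells become more common in culture.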